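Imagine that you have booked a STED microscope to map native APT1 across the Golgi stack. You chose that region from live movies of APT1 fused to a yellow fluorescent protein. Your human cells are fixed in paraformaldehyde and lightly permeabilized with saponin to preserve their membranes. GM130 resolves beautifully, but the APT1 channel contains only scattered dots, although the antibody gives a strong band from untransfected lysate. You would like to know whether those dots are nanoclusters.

A strong band beside an almost empty image should catch your attention. The antibody recognizes denatured APT1, but its epitope may be concealed in your specimen. Better resolution cannot recover molecules that were never labeled. You may also be looking in the wrong place, because the fluorescent partner seems to drive Golgi localization, while native APT1 is mainly mitochondrial.

So denature the specimen. Take fixed, quenched coverslips and, instead of saponin, use 5% SDS with 10 mM Tris base and 1 mM EDTA, pH 9.0, for half an hour. Keep them immersed for five minutes at 95°C. Let them cool, wash at least three times in PBS, block overnight in 0.5% BSA, and label.

Success has been uneven between labs, so check on a confocal first. Compare this retrieval with ordinary Triton, and require the signal to disappear in knockout cells. Then examine TOM20 and GM130 by STED, since damage invisible at lower resolution could matter here. Until those controls pass, you cannot interpret the dots.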